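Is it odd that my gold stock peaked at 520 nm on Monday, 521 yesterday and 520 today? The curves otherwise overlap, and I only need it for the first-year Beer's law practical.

No, that's normal. The gold plasmon peak has a fairly flat top, so a little noise can move the reported maximum by a nanometre, especially if you scan in 1 nm steps. The overlapping curves tell you the stock is stable. Aggregation would broaden the peak and raise the absorbance at 600 to 700 nm.

It's fine for the practical. Have everyone measure at a fixed 520 nm against a water blank, with the top standard at an absorbance of about 1 or below. Make the dilutions in deionised water, since the salts in tap water or buffer can aggregate the gold and spoil their straight line.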